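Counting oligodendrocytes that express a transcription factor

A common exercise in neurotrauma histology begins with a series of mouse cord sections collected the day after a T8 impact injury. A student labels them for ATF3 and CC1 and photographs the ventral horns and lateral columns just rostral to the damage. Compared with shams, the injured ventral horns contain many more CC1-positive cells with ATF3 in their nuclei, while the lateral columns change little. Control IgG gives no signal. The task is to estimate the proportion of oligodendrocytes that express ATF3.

A proportion is only as sound as its denominator. CC1 serves well in sham grey matter and injured white matter, but by 24 hours it can also label grey matter neurons close to a contusion. Dividing double-positive cells by all CC1-positive cells may therefore credit oligodendrocytes with neuronal ATF3. Control IgG says nothing about which cell type CC1 has bound.

1. Keep the horns and columns separate, and match sections by distance from the epicenter.
2. Add SOX10 and NeuN to the stain. Above all, admit a ventral horn cell to the oligodendrocyte denominator only when it has both CC1 and nuclear SOX10.
3. Count CC1-positive neurons in injured and sham horns, since this effect is little documented and its size is unknown. NeuN can fade after trauma, so also look for large cells with large, pale nuclei.
4. Recompute the ATF3 proportion per mouse for each cell type, and see whether the oligodendrocyte increase remains.

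Until then, only the columns support a statement about oligodendrocytes. The ventral horn cells should be recorded as unidentified and possibly neurons.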